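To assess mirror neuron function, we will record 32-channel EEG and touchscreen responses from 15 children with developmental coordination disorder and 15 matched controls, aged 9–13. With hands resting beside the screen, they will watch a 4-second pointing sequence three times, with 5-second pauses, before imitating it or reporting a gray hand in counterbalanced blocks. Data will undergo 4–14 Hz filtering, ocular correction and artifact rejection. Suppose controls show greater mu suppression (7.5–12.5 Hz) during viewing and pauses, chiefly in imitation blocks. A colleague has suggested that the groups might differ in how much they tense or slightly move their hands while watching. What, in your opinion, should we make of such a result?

Your colleague's mechanism is real: small movements suppress mu, and children might rehearse with their fingers when expecting to imitate. Filtering and artifact rejection would not remove this, because it is a change in brain activity. To explain your result, however, controls would have to move or tense consistently more than the children with DCD during viewing and pauses. Both groups have their hands resting, and DCD tends to bring more extraneous movement, which during viewing would shrink your difference. Extra fidgeting at baseline could blunt their measured suppression, but would less readily explain a difference concentrated in imitation blocks.

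Your band also overlaps posterior alpha, which falls with visual attention. The gray-hand task provides some control for this, although memorizing a sequence is probably more demanding. An attentional explanation predicts a group difference at least as strong over occipital sites as around C3 and C4, which your montage lets you check.

Provided the effect is central, I would read it as reduced sensorimotor engagement in DCD while observing and preparing to imitate, with unequal hand movement an unlikely explanation. That is consistent with reduced mirror system function, although scalp EEG cannot isolate mirror neurons, and suppression during pauses probably includes motor imagery and planning. Forearm EMG or video of the hands would let you answer your colleague directly, and I would expect the difference to persist in movement-free trials.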